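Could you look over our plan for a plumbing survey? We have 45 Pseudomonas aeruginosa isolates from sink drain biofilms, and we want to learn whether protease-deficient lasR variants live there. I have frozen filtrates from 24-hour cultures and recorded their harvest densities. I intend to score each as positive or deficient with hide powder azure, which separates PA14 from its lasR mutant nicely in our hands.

A quick hide-only screen could count deficient isolates as positive, because some lasR mutants still digest that substrate. Success with PA14 does not validate other backgrounds.

Match the filtrates for harvest density, then measure both skim milk clearing and Elastin-Congo Red digestion against wild-type dilutions. Set cutoffs between proficient and deficient controls, blind to genotype. Score isolates deficient when both activities are low, even with normal hide readings, and positive when both persist. Repeat split results. The miss rate for drain isolates is unknown, so run hide alongside if you want to check it.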